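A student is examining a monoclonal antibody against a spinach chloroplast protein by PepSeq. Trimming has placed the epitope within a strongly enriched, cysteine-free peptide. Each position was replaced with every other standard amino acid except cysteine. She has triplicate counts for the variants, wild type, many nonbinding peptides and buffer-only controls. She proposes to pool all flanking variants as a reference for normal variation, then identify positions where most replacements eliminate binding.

Question 1. What would be wrong with quickly dismissing her lowest flanking scores as a known amino acid artefact?

Answer. Doing so would discard valid data and understate normal variation. A consistent loss is expected in this assay when a substitution introduces a lone cysteine, which tends to reduce enrichment wherever it sits. Such variants need to be considered separately. Here, neither the parent nor any replacement contains cysteine, so there is no penalty to estimate and no group to set aside. Her pooled reference is appropriate.

Question 2. How should she get from counts to that reference?

Answer. She converts counts to reads per million and bins peptides by their abundance in the buffer-only controls. She subtracts each peptide's control mean, then calculates Z = (value − bin mean) / bin standard deviation, taking both bin statistics from the 95% highest-density interval. After averaging replicates, she plots all flanking variants together beside the wild-type range. Some may lie well above that range and others well below, with no consistent direction by amino acid. This spread is the variation due to context that her reference is meant to capture.

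Question 3. Which positions can she report as critical?

Answer. She can report those where most replacements abolish binding, just as she proposed. For a strongly enriched parent, one working rule is a mean Z below 5 for at least 12 of 19 substitutions. She has 18 per position, so requiring 12 keeps approximately the same proportion, and she should state that adaptation. She then checks that the selected positions fall inside the epitope found by trimming. Since Z measures enrichment, any important claim about affinity needs an independent measurement, such as surface plasmon resonance.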